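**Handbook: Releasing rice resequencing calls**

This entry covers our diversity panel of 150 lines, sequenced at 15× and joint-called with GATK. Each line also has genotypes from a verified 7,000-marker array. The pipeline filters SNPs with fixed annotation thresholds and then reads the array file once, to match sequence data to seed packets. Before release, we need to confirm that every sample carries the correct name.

Array markers need screening against sequencing annotations when they serve as training and truth for variant recalibration, where poorly called ones distort the model and lower the passing score. In this pipeline the thresholds are fixed and the array only identifies samples. No marker can affect which other SNPs pass, so follow the ordinary identity check.

1. Put the array genotypes on the same reference build and strand as the calls, because orientation errors resemble mismatches.
2. Take the passing SNPs present on both platforms, and skip missing genotypes, which say nothing about identity.
3. For every pairing of sequenced and arrayed samples, divide matching genotypes by genotypes compared. Testing all pairs reveals the partner in any swap.
4. Accept a name when its own array record is a near-perfect match and the best one. Scattered disagreements are expected because both platforms make errors.
5. Trace mismatches and ties through the plate records, since closely related lines can be hard to distinguish. Then release the confirmed samples with their existing filters.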